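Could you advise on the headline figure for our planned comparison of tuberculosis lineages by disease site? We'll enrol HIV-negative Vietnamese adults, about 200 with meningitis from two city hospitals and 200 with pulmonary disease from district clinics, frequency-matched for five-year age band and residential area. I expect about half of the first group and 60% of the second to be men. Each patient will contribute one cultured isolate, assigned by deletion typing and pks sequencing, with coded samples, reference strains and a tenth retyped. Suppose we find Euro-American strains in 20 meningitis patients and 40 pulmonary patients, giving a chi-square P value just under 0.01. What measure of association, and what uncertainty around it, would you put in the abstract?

Let's draw the table first. For meningitis we have 20 Euro-American and 180 other isolates, and for pulmonary disease we have 40 and 160. We fixed the group sizes ourselves, so we can't estimate a patient's risk of meningitis, but we can estimate an odds ratio. That is 20/180 divided by 40/160, or 0.44.

For the uncertainty, we add the reciprocals of the four counts and take the square root, giving a standard error of 0.295 on the log scale. The log odds ratio is −0.81, so going 1.96 standard errors either way and converting back gives 0.25 to 0.79.

Could recruiting the groups separately have produced this? Age and residence could both track lineage, but we have balanced them by matching, and little age difference can hide within five-year bands. That leaves the sex imbalance. Suppose men were twice as likely as women to carry Euro-American strains, which would be a surprisingly strong link. Going from 50% to 60% men would raise the lineage's frequency by a factor of only 1.6/1.5, about 7%, and correcting for it would move our odds ratio to roughly 0.48. Even if only men carried the lineage, the factor would be 1.2, against the twofold difference we see. Sex can't account for the result.

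So we can write: “Euro-American strains were less frequent in meningitis than in pulmonary tuberculosis (20/200, 10%, versus 40/200, 20%; odds ratio 0.44, 95% confidence interval 0.25 to 0.79).” We should label that as unadjusted and, because we frequency-matched, also give the logistic regression estimate including age band, area and sex, which will probably be very similar. It describes an association with disease site relative to the other lineages among patients with culture-confirmed tuberculosis.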